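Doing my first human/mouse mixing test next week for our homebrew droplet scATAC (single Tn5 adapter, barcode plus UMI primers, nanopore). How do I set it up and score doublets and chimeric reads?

Mix human and mouse nuclei 1:1 (GM12878 and A20 work well), tagment together, and load about 0.1 nuclei per droplet. Aim for 1,000 to 2,000 recovered cells and 20,000 reads each. Also emulsify each species separately and pool before bulk PCR, since mixing in that control arises downstream.

- Align to a combined genome, keeping nuclear reads with MAPQ of at least 30. Split reads at internal adapters, recording how many needed it.
- Deduplicate by cell barcode and both insertion sites, allowing a few bases of slack, because droplet PCR can give one fragment several UMIs.
- Plot human against mouse fragments per cell, calling those below 90% purity mixed. With equal species recovery, double the mixed fraction to estimate total doublets. Expect about 5% at this loading.
- Score chimeras as reads with end barcodes that still conflict after error correction or inserts joining both species, reporting each separately. Double the latter to include same-species joins.

A distinct mixed population suggests clumping or overloading, so filter and dilute the nuclei. A little foreign signal in every cell suggests ambient DNA or PCR chimeras, and a clean control points to ambient DNA. Check droplets for merging after cycling, too.

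Don't score chimeras by whether the two UMIs agree. Matches are expected, probably because single-adapter strands fold back and copy their own tag, while different UMIs arise when a second primer tags the other end. Keep both kinds.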